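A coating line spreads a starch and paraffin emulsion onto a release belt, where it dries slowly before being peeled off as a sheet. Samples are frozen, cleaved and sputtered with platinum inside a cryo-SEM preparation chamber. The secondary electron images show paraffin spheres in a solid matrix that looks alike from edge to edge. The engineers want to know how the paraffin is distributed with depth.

Start with what sets the brightness of a pixel. Secondary electrons escape from very near the coated surface, and their signal depends strongly on slopes and edges. Cooling the stage does not change this, so the image is chiefly a map of the crack's path.

A crack that detours around a sphere leaves a bump or socket. A crack passing from starch-rich into paraffin-rich material may leave no step. Hence a uniform sheet and one with enriched faces can yield the same picture.

Separating those cases requires a signal that follows the paraffin itself. Add Sudan III to it before emulsification, reproduce the belt's drying conditions, and examine transverse slices near 200× by differential interference contrast. A paraffin-free sheet shows which rims are merely optical.

Buoyancy suggests looking on top, but wax may also accumulate at the support. Therefore scan several areas of both the exposed and belt faces at 1000–2500× for crusts or coatings.

Dyed borders with internal spheres indicate partial stratification. Dye across the full depth, supported by both surface surveys, indicates dispersion.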